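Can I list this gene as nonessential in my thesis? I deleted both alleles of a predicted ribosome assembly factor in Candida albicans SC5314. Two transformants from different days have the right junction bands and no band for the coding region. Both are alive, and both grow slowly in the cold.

Most people accept two matching, PCR-verified nulls, but both can have lost heterozygosity across a chromosome, possibly because only such cells survive the deletion. That could explain the cold sensitivity too.

Sequence both genomes, their immediate parent and control edits made the same way. At the parent's heterozygous sites, plot alternate/total reads along each chromosome, looking for runs shifted from 0.5 to 0 or 1. Tracts restricted to nulls suggest selection. If both carry large ones, write "viable in an altered background", and leave essentiality and the phenotype's cause open.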